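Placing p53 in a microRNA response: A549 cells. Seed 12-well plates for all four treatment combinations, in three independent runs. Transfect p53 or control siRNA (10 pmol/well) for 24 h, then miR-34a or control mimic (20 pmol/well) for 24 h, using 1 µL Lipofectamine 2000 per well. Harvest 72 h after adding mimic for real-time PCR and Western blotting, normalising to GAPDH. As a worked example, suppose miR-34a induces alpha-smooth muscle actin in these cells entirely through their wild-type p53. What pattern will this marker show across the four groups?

All four groups receive two transfections with matched RNA and lipid doses, so delivery stress should largely cancel. One thing that may not cancel is GAPDH, because miR-34a and p53 both affect growth and metabolism. However, GAPDH would have to shift about as much as the marker to create or erase the induction. A modest drift is more likely, and would show in raw Ct values at equal RNA input or against total protein.

Knockdown must also last until harvest, 96 hours after siRNA addition. Substantial p53 recovery would restore the response, but siRNA commonly remains effective over this period, and a p53 blot at harvest would confirm it. Residual p53 is more likely to leave a small rise than a full one.

Under the stated assumption, alpha-smooth muscle actin mRNA and protein will be at baseline with control siRNA plus control mimic, and clearly raised with control siRNA plus miR-34a. With p53 siRNA plus control mimic, they will be at baseline, or somewhat lower if basal p53 supports expression. With p53 siRNA plus miR-34a, they will stay at or near that knockdown baseline. Dependence on p53 therefore appears as loss of induction when each miR-34a group is compared with its own siRNA-matched control.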